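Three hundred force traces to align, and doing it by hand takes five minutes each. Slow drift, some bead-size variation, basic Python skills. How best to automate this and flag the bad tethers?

I'd write one script that fits every trace to a common reference, then review only the doubtful fits. Assuming these are unzipping traces of the same construct, NumPy, SciPy and Matplotlib will do, and you should need about a day against 25 hours by hand.

First, downsample to a few hundred hertz and zero the force using a slack or post-break segment. Convert extension to base pairs unzipped, using a worm-like chain for the handles and a freely jointed chain for the single strands. Build the reference from ten good, hand-aligned naked DNA traces. For simple stretching curves, use a worm-like chain as the reference instead.

For each trace, interpolate onto the reference grid, subtract the mean and get a rough shift with scipy.signal.correlate. Refine it with scipy.optimize.least_squares and loss="soft_l1", fitting a shift, a stretch within about 3% and a force scale within about 10%. The shift absorbs bead radius and drift between traces, while the force scale covers calibration differences. Fit only protein-free regions, ideally on both sides of any peak, so that you don't align away your signal. Add a linear drift term only if residuals consistently slope with time, because it competes with the stretch.

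Flag traces with parameters at their bounds, correlation below about 0.8, or residual error more than three robust standard deviations above the median. Also flag early breaks, and roughly doubled unzipping force or two-step breakage, which suggest double tethers. Never reject on the protein peak itself, as that biases your results.

Tune those thresholds on twenty or thirty traces you've already judged, including bad ones. Have the script save a CSV of parameters and rejection reasons, plus overlay plots sorted worst first, and skim some accepted traces too. If the fits keep locking onto the wrong feature, click one landmark per trace with Matplotlib's ginput and let the fit finish, which takes only seconds each.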